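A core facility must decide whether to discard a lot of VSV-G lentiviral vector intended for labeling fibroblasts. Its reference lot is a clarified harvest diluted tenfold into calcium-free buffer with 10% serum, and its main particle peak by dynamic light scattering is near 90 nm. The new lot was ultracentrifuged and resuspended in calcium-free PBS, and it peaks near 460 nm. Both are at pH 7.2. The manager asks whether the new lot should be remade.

**Question 1. Does the size difference show that production failed?**

No. The lots differ greatly in serum per virion. With little serum, this vector can self-associate into clusters of roughly 400-500 nm, even in neutral buffer without calcium. Abundant serum disperses it, so equally good lots could give these two readings.

**Question 2. How should the facility identify the large peak?**

It should titrate serum into several dilutions of the new lot, staying below pH 7.4, and follow R, the large peak's intensity divided by the free-virus peak's intensity. Clusters give a falling R as the serum-to-virus ratio increases. Because serum itself contributes small-particle signal, staff should include serum blanks and confirm that the treated vector retains its scattering after 0.2 µm filtration. Removal of the original peak by anti-VSV-G antibody and magnetic beads argues against unrelated debris.

**Question 3. What should decide the lot's fate?**

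A transduction comparison should decide it, with serum per virion, pH, calcium and standing time matched. Clustered vector is not necessarily inactive, and both transduction and p24 readings vary with aggregation state.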